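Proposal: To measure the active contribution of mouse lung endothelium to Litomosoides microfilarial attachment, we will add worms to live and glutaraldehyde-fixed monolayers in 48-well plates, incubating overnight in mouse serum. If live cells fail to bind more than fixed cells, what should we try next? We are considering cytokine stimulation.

Review: Your background estimate comes from extensively treated material. When preparation itself produces the response, little difference remains to detect. A fungal strain engineered for gene shutdown can similarly be impaired beforehand, disguising the gene's role.

Your fixed layer may be abnormally adhesive, masking active attachment. Aldehydes can raise Brugia binding to human endothelium at least tenfold, whereas azide apparently doesn't. The mechanism is unproven and reports vary, so this needs testing in your species.

Before trying cytokines, replace the inert arm. Apply the lowest inactivating dose of sodium azide for two hours at 37°C, wash five times, and confirm inactivity and confluence before and after incubation. Run live and fixed wells alongside, treating the latter as chemically altered surfaces. Excess binding confined to them would implicate the fixative.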